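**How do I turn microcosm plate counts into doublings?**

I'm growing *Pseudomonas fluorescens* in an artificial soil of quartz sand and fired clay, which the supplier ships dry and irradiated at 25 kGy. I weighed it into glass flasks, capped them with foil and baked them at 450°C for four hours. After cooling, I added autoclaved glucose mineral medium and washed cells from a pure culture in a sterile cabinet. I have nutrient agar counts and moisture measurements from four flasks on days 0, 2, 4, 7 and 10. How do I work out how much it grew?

**Best answer**

The usual approach is to treat every colony as your strain, and its weakness is that nutrient agar also grows other bacteria that survived in the soil. That matters when dried field soil has only been irradiated. Tolerant organisms such as *Deinococcus* can persist through high doses and multiply after wetting, so the counts need incubated, uninoculated controls or colony identification behind them.

Your material, however, spent four hours at 450°C inside its final flasks. Neither cells nor spores survive that, and you then added only sterile medium and a pure culture. There is no resident population to regrow, so go ahead with the ordinary calculation.

1. For each flask and date, choose plates with roughly 30 to 300 colonies.
2. Divide the colony number by the volume plated in milliliters, then multiply by the dilution factor, such as 1,000 for a thousandfold dilution. This gives colony-forming units per milliliter of the original suspension.
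3. Multiply by the volume of that suspension and divide by the dry mass of the sample. Dry mass is wet mass divided by (1 + w), where w is grams of water per gram of dry material.
4. Calculate log2(N/N0) for each flask, where N is the later count per dry gram and N0 is the count recovered on day zero. Use that measured starting value, because extraction seldom recovers every cell you added. A thousandfold rise is about ten doublings.
5. Report the mean and standard deviation across the four flasks. Repeated plates from one flask are not independent replicates.
6. Plot the logarithm of the count against time. If days 7 and 10 agree within their scatter, you can reasonably report that level as the plateau.

Call the result net doublings, since the counts reflect both division and death. You need no further sterilization or strain identification to use these data.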